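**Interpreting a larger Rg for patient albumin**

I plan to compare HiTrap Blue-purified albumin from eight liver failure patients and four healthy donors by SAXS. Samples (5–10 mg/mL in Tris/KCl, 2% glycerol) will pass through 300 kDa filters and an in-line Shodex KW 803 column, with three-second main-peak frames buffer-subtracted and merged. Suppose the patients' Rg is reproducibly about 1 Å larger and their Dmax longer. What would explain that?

I start in the patient, where albumin is scarce, more oxidized and more heavily loaded with bilirubin and fatty acids. Those ligands can shift its domains, and tightly bound ones should largely survive purification. The Blue column could leave some heavily loaded molecules in the flow-through, since ligands can compete with the dye. That would probably shrink a patient difference, though it means I am describing the recovered fraction.

Could dimers mimic expansion? The 300 kDa filter will pass them, and patients may have more. Taking roughly 28 Å for monomer and 40 Å for dimer, I would need about 4% dimer by mass in the analysed frames to add 1 Å. But the KW 803 elutes dimers and aggregates ahead of the monomer, so that much under the main peak is unlikely. Flat Rg and molecular mass across the merged frames would confirm this. The column also dilutes the protein and supplies matched buffer, leaving little room for a group-specific subtraction error.

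I would therefore read the larger Rg and longer Dmax as a modestly more open or elongated average conformation of patient albumin monomers. Bound fatty acids and bilirubin are the likeliest cause, possibly with oxidation, although SAXS alone cannot apportion these.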